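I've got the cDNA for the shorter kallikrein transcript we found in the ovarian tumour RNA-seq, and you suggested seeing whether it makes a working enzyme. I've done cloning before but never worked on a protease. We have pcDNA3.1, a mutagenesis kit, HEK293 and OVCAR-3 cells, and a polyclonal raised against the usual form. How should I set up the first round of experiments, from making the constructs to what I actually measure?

I'd compare the short and usual forms for secretion and then activity, but first align their sequences. Check the reading frame, signal peptide, propeptide, catalytic histidine, aspartate and serine, and disulfide cysteines. If a catalytic residue is missing, an active enzyme is very unlikely, and expression becomes the main question.

Make four pcDNA3.1 constructs: each form as wild type and with the catalytic serine changed to alanine. Give them a Kozak sequence and a C-terminal His or FLAG tag, since your polyclonal may miss the short form. Leave the N-terminus alone, because secretion and activation depend on it. Sequence all four.

Start in HEK293, as OVCAR-3 makes its own kallikreins. Transfect about 2 µg per six-well well, including empty vector. The next day, wash and switch to serum-free medium, because serum is full of protease inhibitors. Collect after 48 hours, clear, and concentrate 10 to 20 times on a 10 kDa filter without adding inhibitors. Blot medium and lysate with both antibodies. A short form found only in the lysate may be misfolded or lack a working signal peptide.

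The short form may be processed differently from the usual one, and its serine mutant can still be cut by the cells' own proteases. Smaller bands therefore don't prove activity, and matching wild-type and mutant lanes don't rule it out or mean the mutation failed. Let the substrate assay decide.

Kallikreins are secreted as zymogens, so you'll probably need to activate them. Use the published activator for your family member, often thermolysin (stopped with EDTA) or enterokinase. Trypsin is awkward because it cleaves many of the same substrates.

Assay matched amounts of protein, with and without activation, using a fluorogenic AMC peptide suited to your kallikrein. Most cut after arginine, but KLK3 and KLK7 prefer tyrosine or phenylalanine. Start with 100 µM substrate in 50 mM Tris pH 7.5 to 8, 150 mM NaCl and 0.01% Tween-20. Read for an hour at 37 °C, with 380 nm excitation and 460 nm emission, and include an activator-only well.

A rate above the matching serine mutant, in three independent transfections, is your evidence of activity. A negative only counts if the usual form works. If signals are weak, purify through the tag and include commercial recombinant enzyme.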